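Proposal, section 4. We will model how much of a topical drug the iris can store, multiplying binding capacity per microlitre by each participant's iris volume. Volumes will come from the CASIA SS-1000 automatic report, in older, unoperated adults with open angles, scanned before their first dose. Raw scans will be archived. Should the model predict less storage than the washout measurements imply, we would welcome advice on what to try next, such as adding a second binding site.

Review. Before adding a parameter, look at the input that scales the whole prediction. It is a volume outlined by software in a material that dims its own image. Parts that show up poorly are liable to be left out, and everything calculated from the remainder then falls short by the same proportion.

In your scans, the poorly seen parts are the iris root and posterior surface, probably obscured by pigment, and the pupil margin, where it meets the lens. Storage will be underpredicted, and a second binding site could end up accounting for tissue that simply wasn't counted.

Automatic segmentation trims about 3-3.5 µL from the iris, some 7-10%, even when the scan looks excellent. The aqueous compartment matters much less, since chamber volume is overstated by only about 1%. Your first step should therefore be to reopen the archive. On each radial slice, extend the iris to the ciliary body junction, the pupil margin and the outer edge of the posterior pigment epithelium. Get a second reader's check, recompute and refit. This can explain a gap of roughly a tenth, but not a twofold one. I would write the correction into the main analysis, and consider extra binding only for what remains.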